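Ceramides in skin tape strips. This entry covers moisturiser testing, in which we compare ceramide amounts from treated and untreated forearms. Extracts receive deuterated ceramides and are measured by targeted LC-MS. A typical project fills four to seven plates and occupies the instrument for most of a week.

1. Run a complete standard series with each plate, because calibration slopes can wander even with co-eluting labelled ceramides.
2. Fit each series individually, weighted 1/concentration, because a combined fit leaves drift uncorrected.
3. Quantify each extract from the valid curve closest in time, because an outdated slope biases results proportionally. With ceramide-free calibration matrix, concentration is (area ratio − intercept)/slope.
4. Track six pooled controls per plate to verify the correction. Require no trends or jumps, and a coefficient of variation within 25% for exploratory work.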